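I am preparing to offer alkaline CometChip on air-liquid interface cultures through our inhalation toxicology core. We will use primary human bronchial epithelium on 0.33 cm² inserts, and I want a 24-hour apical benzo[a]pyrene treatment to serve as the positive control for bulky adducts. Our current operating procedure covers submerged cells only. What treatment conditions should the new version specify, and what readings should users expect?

The inhibitors that make bulky adducts visible in a comet assay can also add damage of their own. In bronchial cultures at the air-liquid interface, the standard 1 mM hydroxyurea with 10 µM AraC increases tail DNA in vehicle controls, so that is the main line to rewrite.

Specify 0.25 mM hydroxyurea and 2.5 µM AraC in the basal compartment from dosing until harvest at 24 hours. This combination is not itself cytotoxic. Make it mandatory, because your positive control will read negative without inhibitors.

For the apical dose, use 25 µL of 7.5 µg/mL benzo[a]pyrene in buffered saline containing 0.5% DMSO. That delivers about 0.57 µg/cm², where the response becomes clear. Give control inserts the same solvent and basal medium.

Tell users to expect about 20% tail DNA in those controls. Some runs come out higher, so each arm needs its own. Require a brief inhibitor titration whenever the donor, medium or exposure time changes, and issue the procedure with 0.25 mM and 2.5 µM as its default.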